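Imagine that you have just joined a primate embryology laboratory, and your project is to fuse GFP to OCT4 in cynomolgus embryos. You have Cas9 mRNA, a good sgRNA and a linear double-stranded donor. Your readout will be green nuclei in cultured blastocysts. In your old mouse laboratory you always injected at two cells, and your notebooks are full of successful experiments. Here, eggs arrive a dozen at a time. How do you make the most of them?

Your biggest decision is timing, and you should inject the zygote. I know that goes against your training. In mice, injecting 45 to 48 hours after hCG, at the late 2-cell stage, roughly doubles knock-in. You might even reason that monkeys activate their genome later, so four cells would be ideal. Yet in cynomolgus embryos you should expect the order to run the other way, with zygotes best, two cells far behind and four cells last.

We do not know why. Cleaving monkey embryos may lack the long G2 and open chromatin that help the mouse. And four cells give you four chances, but four poor chances can be worth less than one good one.

So go to the microscope about six hours after sperm injection. When you see two pronuclei, inject one to three picolitres. Your needle holds Cas9 mRNA at 100 nanograms per microlitre, sgRNA at 50, and donor at 100, with homology arms of about 800 bases.

Next, help that donor compete. Microhomology-mediated end joining can seal the break first, and it depends on POLQ. Add CasRx mRNA at 100 nanograms per microlitre and three or four guides against the POLQ transcript at 50 each. Hope for something like a one-and-a-half-fold gain. Don't count on siRNA as a substitute, and don't pile on Ku70 and Rad52 knockdown, which can harm development.

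Then check your work. Measure POLQ by quantitative RT-PCR. Give half of each collection control guides, and compare siblings over three or more rounds. Divide positive blastocysts by all the embryos you injected, so that toxicity shows, and sequence both junctions.

Finally, remember that the timing advice rests on little evidence, and Cas9 protein or other donors might differ. A later stage must beat zygotes injected in parallel before you adopt it. We know little about the knockdown's genomic safety, and none of this takes us beyond cultured monkey embryos.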